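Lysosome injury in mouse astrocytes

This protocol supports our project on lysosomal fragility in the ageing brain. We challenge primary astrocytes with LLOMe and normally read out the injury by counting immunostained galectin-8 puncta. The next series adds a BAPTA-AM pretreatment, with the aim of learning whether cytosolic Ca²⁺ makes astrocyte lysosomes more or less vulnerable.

1. Make galectin-3 the damage readout, co-stained with galectin-8 and LAMP1. Galectin-8 recruitment can rely on local Ca²⁺ release, so chelation may blank it despite equal or worse injury. Galectin-3 recruitment tolerates chelation.
2. Include vehicle, BAPTA-AM and equimolar EGTA-AM, each with and without LLOMe. The slower EGTA helps to identify fast, local Ca²⁺ effects.
3. Choose an exposure giving distinct, unsaturated galectin-3 puncta in vehicle, because this marker mainly detects extensive lesions.
4. Outline puncta in each channel independently, so that lysosomes lacking galectin-8 still count.
5. Subtract each arm's uninjured mean from its injured mean of galectin-3-positive lysosomes per cell, using fractions if lysosome numbers differ. Pair by culture preparation to allow for batch variation.
6. Record separately the share of those lysosomes carrying galectin-8. Its Ca²⁺ dependence is known from human macrophage phagosomes and is unproven for astrocytes or LLOMe, so this is your check. A falling share suggests impaired recruitment.
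7. Test preloaded dextran release when both markers decrease or small holes matter, since leakage needs no recruited protein.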